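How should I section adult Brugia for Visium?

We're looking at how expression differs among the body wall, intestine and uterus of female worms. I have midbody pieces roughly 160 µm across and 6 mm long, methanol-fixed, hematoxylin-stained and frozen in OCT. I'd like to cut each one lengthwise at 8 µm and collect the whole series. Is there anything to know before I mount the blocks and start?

Best answer: Yes. Don't count on the worms having frozen parallel to the bottom of the mold. Re-embed them on a platform cut by the cryostat itself.

A straight worm gives roughly (d − L tan θ)/t complete sections, where d is diameter, L is length, θ is tilt and t is section thickness. Your best case is 20. One degree leaves about seven, and a degree and a half leaves practically none. Careful facing only aligns the outside of the block, and an OCT cap won't level or straighten the worm either.

Start by freezing blank OCT onto the chuck. Shave it until the blade takes a complete section bigger than your piece. Now lock the head angle and draw a mark for chuck rotation, and preserve both throughout.

Next, use the hematoxylin color to find the worm and release it from its block while keeping it cold. Clean off as much OCT as possible, or the leftovers will act as a wedge. Lay the worm on the platform with its full length in contact, which is the part that matters most. A bowed piece may soften only until it lies down. Cover it with a small amount of chilled OCT and freeze it immediately so that the platform stays solid.

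Back the head off, reseat the chuck on your mark and allow the temperature to even out. Approach at 8 µm and collect as soon as any tissue shows. When placing sections together, keep their OCT borders from overlapping so that they stick properly. The two ends should emerge almost together. A short traveling profile signals tilt, whereas islands point to bowing.

Practice on a spare first. This seems to preserve RNA in fixed worms, but the evidence is slim and doesn't cover unfixed ones. Check by measuring RNA integrity with and without re-embedding, using sections pooled from two or three pieces for each extraction.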